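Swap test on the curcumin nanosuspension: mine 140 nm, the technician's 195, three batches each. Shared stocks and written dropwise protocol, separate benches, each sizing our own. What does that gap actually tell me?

It tells you that something differs between your two workflows, but not yet whether it lies in making the particles or measuring them. Operator, bench and sizing all changed together. If each set of three agrees to within about 10 nm, the 55 nm gap is convincing, and the shared stocks make the materials an unlikely cause.

My best bet is mixing. "Dropwise" leaves room for different drop sizes, addition rates and tip positions, and the same rpm mixes differently with another vessel or stir bar. In a few briskly stirred millilitres, letting drops fall a few centimetres can speed mixing as much as doubling the rpm, probably because they plunge into the circulation. With weak stirring, height may not help. Slower mixing generally gives larger particles. Next comes sample handling, because curcumin particles can grow on standing or partly dissolve on dilution, and filtering removes the large ones. Bench temperature, including a warm stirrer plate, comes third.

Check the measurement first, since that takes only an afternoon. Make one batch each, split them, and both size both at the same age, using your usual preparation. If the gap follows the person measuring, standardise the diluent, dilution, filtration and instrument settings, and check that you both report the same quantity, such as the Z-average. If it vanishes, the delay before sizing was probably responsible.

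If the gap follows the batch, swap benches, leaving the equipment in place, and have one person size everything. A gap that stays with the bench points to the stirrer, glassware or temperature. One that travels with the person points to addition technique, so watch each other, time the additions and compare tip heights. If those differ, clamp both tips at one height, at the same rpm, and see whether the gap closes. Then write in the vessel, bar, rpm, tip position (including height above the liquid) and rate, or use a syringe pump if you still can't match.

Before any of that, compare the six distributions you already have. A similar main peak with a coarse tail in the technician's samples suggests aggregates or dust, whereas a shift of the whole peak fits mixing or growth.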